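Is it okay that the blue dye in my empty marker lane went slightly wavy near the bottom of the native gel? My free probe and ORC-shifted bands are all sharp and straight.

Yes, that's fine. Your free probe and ORC-shifted bands are sharp and straight, which shows that the gel ran evenly where it matters. You can use and quantify it as usual, and there is no reason to repeat the experiment.

The tracking dye is a small molecule running near the front, where slight differences in salt, temperature or the gel itself easily distort it. A lane containing only loading dye also has a different ionic composition from its neighbors, so it often runs a little differently, especially at the edge of the gel. That says nothing about ORC binding, and you aren't using the dye to measure anything beyond when to stop the run.

If you'd like a tidier front next time, these steps are optional:

1. Make up the dye lane in the same binding buffer and volume as your samples, and fill any unused wells the same way, so that the salt is even across the gel.
2. Flush the wells with running buffer just before loading to clear leftover acrylamide.
3. Check for bubbles trapped along the bottom edge of the gel, since they distort the current nearby. A syringe with a bent needle clears them easily.

I would only look into it further if the probe or shifted bands themselves began to bend or smear. In that case, start with fresh running buffer and a lower voltage to keep the gel cool.

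For this gel, go ahead and calculate the fraction bound in each lane as shifted signal divided by shifted plus free, after subtracting background. If it's going into a figure, you can crop below the free probe and keep the full image with your records.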